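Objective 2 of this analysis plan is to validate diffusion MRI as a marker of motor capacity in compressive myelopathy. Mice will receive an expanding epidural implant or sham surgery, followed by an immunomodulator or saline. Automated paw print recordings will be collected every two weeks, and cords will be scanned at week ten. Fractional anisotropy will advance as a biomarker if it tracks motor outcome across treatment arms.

Anisotropy will be regressed on sham-normalized swim speed, which minimizes paw loading, and on rotarod latency. Both tests, including rod training, are restricted to the endpoint as a precaution against rehabilitating the animals.

Gait is an unsafe reference: treatment may protect movement yet intensify pain, shortening and widening steps until a valid marker appears to run backwards. Von Frey and tail flick testing will therefore accompany each recording. Hypersensitivity with poor gait but superior performance will be reported as possible guarding, a tentative interpretation to be tested with non-sedating analgesia.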